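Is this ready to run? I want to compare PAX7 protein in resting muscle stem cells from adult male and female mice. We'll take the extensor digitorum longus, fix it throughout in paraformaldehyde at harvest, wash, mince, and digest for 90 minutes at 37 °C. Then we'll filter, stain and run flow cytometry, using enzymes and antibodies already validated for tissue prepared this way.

Best answer: A lengthy dissociation before a measurement of resting state always makes me pause, because cells can respond to being extracted and stop resting. In fresh muscle, digestion lowers PAX7 and activates the stress kinases p38 and JNK, impairing survival and engraftment. That's why cells for grafting should get 10 µM SB202190 plus 2.5 µM SP600125 during isolation, and only about 40 minutes in enzyme.

All of this takes a living cell, with ATP and working kinases. Your muscle is fixed before it is even minced, so by the time it meets the enzymes, nothing in it can mount a response. Inhibitors would have nothing to act on, and cutting the digestion short might simply release fewer cells.

Run it as written, for the full 90 minutes.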